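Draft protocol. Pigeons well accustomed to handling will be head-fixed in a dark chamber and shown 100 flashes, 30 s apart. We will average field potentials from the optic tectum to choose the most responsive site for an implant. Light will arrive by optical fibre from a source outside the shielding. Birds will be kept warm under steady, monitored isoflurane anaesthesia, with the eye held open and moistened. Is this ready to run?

Comments. Electrical pickup from the lamp is the obvious worry, but the source is outside the shielding. The plan also repeats an inconsequential stimulus for a long time, and subjects left like that tend to slip from attention into sleep. In awake pigeon imaging this probably weakens the average, which is why those birds are made thirsty overnight and given a sip with every light.

For that to happen, however, there must be wakefulness to lose. These birds are anaesthetised throughout, the eye cannot close, and tectal flash responses are routinely recorded in that state. Passive presentation is appropriate, so proceed as drafted.

1. Establish stable anaesthesia and body temperature.
2. Align the fibre with the open eye, and record from the opposite tectum.
3. Deliver the flashes, average the trials, and choose the site with the clearest response.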